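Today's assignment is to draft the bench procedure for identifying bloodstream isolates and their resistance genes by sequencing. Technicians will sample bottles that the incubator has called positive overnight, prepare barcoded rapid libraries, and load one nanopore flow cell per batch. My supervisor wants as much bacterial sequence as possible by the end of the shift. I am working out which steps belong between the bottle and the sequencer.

What actually threatens my yield? Human DNA takes only about a third of the bases once the microbes have grown, so even flawless host removal would give me about half as much again. Dead pores could take everything, and depletion can produce the impure extracts that kill them. Carryover is the suspected cause, though it is unproven and some laboratories deplete successfully.

The draft will therefore forbid any preliminary host-removal spin, lysis or wash. Technicians will run the standard BiOstic Bacteremia protocol, with its inhibitor removal, on 1–1.5 mL of raw broth.

A normal A260/280 can hide a bad extract, so I want two requirements: at least 1.8 for that ratio and at least 2.2 for A260/230. Failures get 1.8× AMPure XP cleanup and another reading. Repeat failures stay out, because all twelve barcodes share the pores. Each passing sample contributes 200 ng, measured by fluorometry.

Software will drop the human reads, with adaptive sampling switched off. On our first batch, I'll log host fraction and active pores to test this reasoning.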